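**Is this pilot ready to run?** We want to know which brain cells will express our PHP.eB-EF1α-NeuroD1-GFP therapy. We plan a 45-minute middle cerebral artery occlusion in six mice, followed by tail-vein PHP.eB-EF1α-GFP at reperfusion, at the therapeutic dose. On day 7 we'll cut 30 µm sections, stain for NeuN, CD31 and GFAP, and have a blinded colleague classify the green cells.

**Best answer:** The vector you'll measure lacks the active ingredient of the one you want to describe. That works only if the ingredient has no bearing on the readout. A payload chosen because it changes cells might also change where its own signal appears or persists, and an inert substitute cannot reveal that.

Here the missing ingredient is a transcription factor, and it matters. With your route and timing, expect roughly half of the GFP-only cells to be endothelial on day 7, against about 1% with NeuroD1-GFP, which mostly labels neurons. Those sizes rest on limited evidence, and nobody knows whether barrier crossing, silencing, weaker expression or cell loss is responsible. Your pilot could overstate the therapy's endothelial share about fiftyfold, and send you off redesigning the vector on false grounds.

Matching capsid and promoter doesn't make a reporter predictive, so map the actual NeuroD1 construct in stroke mice at the planned dose, route and time. Keep your GFP stroke group and add a healthy GFP group for comparison. Collect around day 3 as well as day 7 and your endpoint, since early endothelial and astrocytic expression fades. Add NeuroD1, Iba1 and Olig2 to the stains, and count core, peri-infarct and contralateral tissue separately.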